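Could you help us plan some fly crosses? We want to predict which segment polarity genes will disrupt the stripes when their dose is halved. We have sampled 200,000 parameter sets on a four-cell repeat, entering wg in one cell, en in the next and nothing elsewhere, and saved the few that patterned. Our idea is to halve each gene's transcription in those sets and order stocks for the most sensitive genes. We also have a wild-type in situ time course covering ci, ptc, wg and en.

A collection like yours comes from two filters: a set must be able to hold the stripes, and it must reach them from the state you supplied. Your start makes the second filter artificially harsh. In embryos, ci and ptc precede en, whereas your runs begin without CN, so WG can turn on ectopic en before repression develops. You may have lost most of the usable sets. The survivors may also look sensitive to ci dose just because halving it delays CN further.

I would rebuild the collection before ordering stocks.

1. Use your time course to confirm what is present at the starting stage. I expect ci and ptc, and hence CI, CN and PTC.
2. Return to all 200,000 sets. For each, write those five equations for a lone cell with EN = HH = 0 and solve for zero rates of change. Use a root finder with several guesses to check uniqueness, since oscillations make integration endpoints unreliable.
3. Put that solution in the three cells outside the en stripe, and zeros in the en cell. Steps 2 and 3 matter most.
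4. Set wg and WG to 1 in the wg cell, and en and EN to 1 just posterior to it. Leave hh and the rest at zero. Equilibrating the WG pools is optional and should add little.
5. Check steady levels against the half-maximal constants. Intracellular WG should exceed the wg autoactivation constant in the wg cell and stay below it next door, counting imported WG. Extracellular WG at the en cell should exceed the en activation constant, and CN in cells lacking EN should exceed the en repression constant. Frequent simulation failures among passing sets point to the start.
6. Halve each gene's transcription in the successful sets. Solve the background again for ci and ptc heterozygotes, because their early levels change too.

Report success fractions and gene rankings from both starts. The new start is approximate and more forgiving, and only this comparison will show how much your ranking depends on it.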